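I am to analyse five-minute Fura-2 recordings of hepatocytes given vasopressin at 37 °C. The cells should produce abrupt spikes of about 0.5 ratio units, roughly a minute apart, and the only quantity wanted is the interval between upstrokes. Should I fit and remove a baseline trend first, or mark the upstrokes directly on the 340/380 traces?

I'll be following a quotient over time, and any disproportion between its parts can pass for biology. Exon arrays suffer from this when gene and exon estimates respond unequally to expression, producing apparent splicing changes.

With Fura-2, the two signals can fade at different speeds and gradually tilt the trace. That distorts peak heights and recovery times, which is why those measurements call for an exponential fitted only to pre-stimulus frames and extrapolated.

My traces may well tilt too. But to mislead me, the tilt would have to alter what I report, and I report only when sudden jumps occur. A smooth change over minutes cannot create such a jump or move it to another frame. I'll mark the upstrokes on the ordinary ratio traces and take the differences between their times.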